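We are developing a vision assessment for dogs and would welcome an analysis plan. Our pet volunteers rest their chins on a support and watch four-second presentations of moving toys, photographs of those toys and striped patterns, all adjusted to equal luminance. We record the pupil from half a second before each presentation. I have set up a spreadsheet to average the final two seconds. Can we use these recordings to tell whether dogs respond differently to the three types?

Yes, but first widen your average to all four seconds. Equal luminance does not make the opening response identical across stimuli. Human pupils can distinguish image categories within about half a second, and a brief constriction could be over before your current window starts.

Subtract the prestimulus diameter from each trace and take the onset-to-offset mean as your main outcome. Next, fit diameter = a + b × time where the curves first separate, and compare b within each dog. A downward slope can reveal a dip that cancels out in the average. Start with 400-650 ms, but settle the interval using pilot dogs, because it comes from sparse human evidence and brighter onsets may extend the light reflex.

Specify separate means for the first and last two seconds in advance, show the entire curves, and report whether removing the first second changes your answer.

Finally, add control images matched for contrast and spatial frequency. Stripes and toys differ in both, so an early difference alone would not show that dogs recognise the content.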